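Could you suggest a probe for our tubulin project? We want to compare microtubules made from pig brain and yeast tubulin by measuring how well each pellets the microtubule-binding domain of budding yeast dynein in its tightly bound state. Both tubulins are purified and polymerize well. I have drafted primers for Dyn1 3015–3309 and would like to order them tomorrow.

Redesign the primers to amplify 3097–3220, and graft that domain directly onto the coiled coil of seryl-tRNA synthetase (SRS), without flexible linkers. Affinity depends on how the stalk helices align, and four residues can switch this register. An SRS fusion of 3015–3309 behaves as the weak 89:82 form, so you would compare your tubulins using the wrong state. Expect roughly ninefold weaker binding than with the graft, although that estimate is loose and needs checking by titration. To keep the stalk, fuse 3019–3309 (85:82) to SRS, disulfide-link it through K3077C/A3250C, and omit reducing agents.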